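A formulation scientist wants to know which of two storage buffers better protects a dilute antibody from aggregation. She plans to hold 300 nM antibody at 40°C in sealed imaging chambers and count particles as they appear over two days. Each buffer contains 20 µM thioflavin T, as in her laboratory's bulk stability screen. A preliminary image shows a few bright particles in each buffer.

**What should she do first?** She should cut the dye to a provisional 1 µM and test whether it alters aggregation. In each buffer, she incubates antibody with 0, 0.5, 1, 5 and 10 µM ThT, then brings every sample to one dye concentration at the endpoint. She adopts the lowest level that supports live imaging and matches the dye-free incubation in particle count, area and intensity.

**Why are the sparse, bright particles not reassuring?** Brightness shows that existing particles stain well, but says nothing about particles that never formed. ThT can hinder assembly, and 10 µM is enough to do so for dilute full-length p53. Her nearly seventyfold excess might make a poor buffer look protective. Equal staining at the endpoint separates an effect on formation from an effect on visibility.

**Can she simply trust 1 µM?** No, that value comes from p53, which forms mostly amorphous aggregates at pH 7.2 and 37°C. An antibody may respond differently, so her own controls must decide. If spots are dim, she should average frames before adding dye.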